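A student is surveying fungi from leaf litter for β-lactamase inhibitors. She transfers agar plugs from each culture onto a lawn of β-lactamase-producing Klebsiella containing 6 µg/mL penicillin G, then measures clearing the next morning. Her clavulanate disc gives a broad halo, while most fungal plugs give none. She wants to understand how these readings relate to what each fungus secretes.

Run each fungus at 0, 6 and 60 µg/mL penicillin G before scoring it negative. A simplified model shows why.

Suppose the lawn survives if its enzyme destroys the starting penicillin concentration, P, down to a tolerable level, M, in time. Let C be the most it can remove in that time. Inhibiting a fraction f leaves a capacity of C(1 − f). Clearing therefore requires P − C(1 − f) > M, which rearranges to f > 1 − (P − M)/C.

When P is small, inhibition must be nearly complete. The clavulanate disc achieves that, so its halo says nothing about partial inhibition. Raising P lowers the inhibition required, and a zone appearing only at 60 suggests a weaker or scarcer inhibitor. Excessive P stops growth unaided, so check for a confluent lawn and titrate down if it thins. Clearing at zero penicillin indicates an antibiotic.

This mechanism is likely rather than proven, and 60 is only a starting dose for fungi. Check new hits by testing extracts for inhibition of nitrocefin hydrolysis, with a solvent control.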